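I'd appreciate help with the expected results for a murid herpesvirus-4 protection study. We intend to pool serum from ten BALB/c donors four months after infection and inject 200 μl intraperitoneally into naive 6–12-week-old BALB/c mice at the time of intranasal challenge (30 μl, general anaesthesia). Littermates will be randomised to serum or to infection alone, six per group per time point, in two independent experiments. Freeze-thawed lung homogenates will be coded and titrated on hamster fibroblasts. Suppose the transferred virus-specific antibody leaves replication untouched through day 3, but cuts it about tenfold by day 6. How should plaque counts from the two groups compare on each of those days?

If this study gave a misleading answer despite sound randomisation and coding, the likeliest hidden step would be homogenisation. Transferred antibody remaining in the lung would meet virus released from cells and could neutralise it in the tube. That would lower counts only in the serum group, creating apparent protection on day 3 and exaggerating it on day 6.

The dilutions indicate how likely this is. Roughly, 200 μl of serum is diluted ten- to twentyfold in the recipient, and the lungs retain a few tens of microlitres of plasma and interstitial fluid. Homogenising in 1 to 2 ml leaves donor serum at about one part in several hundred to a thousand, with further dilution before plating. Mimicking a tenfold effect would require 90% neutralisation at that concentration, in cold material full of competing viral antigen. Convalescent serum against this virus is unlikely to be that potent, although a small loss is possible. Spiking known virus into lung homogenates from uninfected serum recipients and untreated mice would measure it.

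A second possibility is that the serum acts through something other than specific antibody, since the controls receive no injection. Four months after infection, however, the acute cytokine response has long subsided and the virus is latent in cells, so serum should transfer little of either. Ordinary syngeneic serum given intraperitoneally is unlikely to shift lung titres tenfold. A naive-serum group would confirm the attribution, but its absence does not alter the prediction.

The plaque counts should therefore follow replication. On day 3 the two groups should be about equal, and on day 6 the serum recipients should be about tenfold, or one log, below the infection-only group. Matching day 3 counts would themselves argue against neutralisation during processing, because at least as much transferred antibody is present then as on day 6.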